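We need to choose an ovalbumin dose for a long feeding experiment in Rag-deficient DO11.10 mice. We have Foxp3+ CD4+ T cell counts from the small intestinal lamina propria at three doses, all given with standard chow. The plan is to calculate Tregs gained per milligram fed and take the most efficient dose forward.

Without ovalbumin, these mice can exceed wild-type gut Foxp3+ percentages despite having essentially no thymic and few splenic Tregs, probably through cross-reactive food or microbial antigens.

Each count is therefore N = B + G, background plus gain. Dividing by dose d gives B/d + G/d, which flatters the lowest dose. Instead, calculate (N − B)/d.

Because B depends on tissue and diet, count it in the same tissue of untreated, chow-matched mice. Helios, Neuropilin-1 and DNA demethylation cannot establish origin, since background cells can look thymic. Results differ between laboratories, so measure your own B.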